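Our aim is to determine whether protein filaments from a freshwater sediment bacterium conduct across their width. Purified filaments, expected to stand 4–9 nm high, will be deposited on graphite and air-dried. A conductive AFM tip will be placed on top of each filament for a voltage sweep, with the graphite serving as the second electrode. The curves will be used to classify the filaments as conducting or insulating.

We will first sweep a known insulator of filament height, such as cellulose nanofibrils, on the same graphite with the same tip and force. Exposed graphite will be swept before and after to show that the tip works. Being thicker than a tunnelling gap is not enough: certain setups give current on insulating objects as tall as roughly 20 nm. Others give little or none at a few nanometres, so another laboratory's threshold cannot stand in for ours.

Each curve will be stored with the tip's height above the graphite during contact. Wherever cellulose remains at the noise floor, current on a filament of equal height will be attributed to the filament.

If cellulose passes current, we will extend the measurements to insulating and metallic standards ranging from filament height to several tens of nanometres. A plot of low-bias slope against tip height will show where the insulators fall to the noise while the metals remain strongly conducting. Filaments above that point will be classified, and those below it will be reported as indeterminate.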